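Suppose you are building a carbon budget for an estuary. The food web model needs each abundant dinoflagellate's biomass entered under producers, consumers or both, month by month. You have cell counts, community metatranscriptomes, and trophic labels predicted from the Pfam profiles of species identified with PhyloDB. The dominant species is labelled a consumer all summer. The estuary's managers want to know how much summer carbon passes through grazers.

Before moving that biomass into the grazer box, ask whether the database put it there. Transcripts lacking a close reference drop out of a species bin and appear unexpressed, which can flip the label and your budget with it. Bin the same proteins against EukProt with unchanged settings, then reclassify. In each bin, compare monthly expression of photosynthesis and carbon fixation with digestion and other catabolism. Use the summer switch, as a prediction, only if both databases and the pathways support it. Otherwise, calculate the budget both ways and call the allocation unresolved.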